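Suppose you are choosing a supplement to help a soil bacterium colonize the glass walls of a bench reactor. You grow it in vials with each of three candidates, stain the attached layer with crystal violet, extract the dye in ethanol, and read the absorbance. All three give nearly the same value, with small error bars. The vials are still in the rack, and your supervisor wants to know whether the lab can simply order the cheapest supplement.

Most of you would run an analysis of variance and place the order. But you have measured only the dye that came off. A supplement can change how tightly a biofilm holds crystal violet, so layers that bound different amounts can give matching extracts. Every replicate shares that bias.

Before ordering, drain those same vials and look at them against white paper. Give every one, controls and clean-looking vials included, 10% (v/v) acetic acid at the volume you used for ethanol. Wait an hour, then read at 570 nm against the acid. If color persists, repeat for all groups.

Absorbance depends on solvent, so make standards in each. The dye mass in a fraction is blank-corrected absorbance times dilution factor times volume, divided by the standard-curve slope. Report both fractions and compare their sums.

The tie may survive, since we know little about which treatments alter retention. Accept it only if the confidence intervals exclude differences worth paying for. And because matrix also binds dye, confirm cell numbers independently.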